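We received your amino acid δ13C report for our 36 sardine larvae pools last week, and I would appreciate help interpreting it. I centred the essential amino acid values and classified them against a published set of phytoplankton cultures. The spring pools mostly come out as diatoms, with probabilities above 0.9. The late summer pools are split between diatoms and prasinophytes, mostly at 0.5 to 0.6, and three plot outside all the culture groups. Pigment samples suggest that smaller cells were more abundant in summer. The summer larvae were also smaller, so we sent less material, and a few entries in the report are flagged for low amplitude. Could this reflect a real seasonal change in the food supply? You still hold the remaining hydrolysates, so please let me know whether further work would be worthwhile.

Yes, it could be real, and a small amount of further work is worthwhile. A summer shift towards smaller phytoplankton fits your pigments. However, the summer pools also contained less material, and small peaks can give biased or noisy δ13C values, so season and measurement quality need separating first.

Start by checking whether the flags involve the amino acids in your classifier, particularly in the three outlying pools. Because centring uses their mean, one poor value shifts them all. Repeat the classification without flagged pools, then without the most affected amino acid, recentring both larvae and cultures and retraining. Take care if that is isoleucine, because diatoms and prasinophytes can overlap without it. Cross-validate the cultures with and without it, and if the pair merges, have us remeasure the flagged values or treat the two as one source. If unflagged summer pools still differ from spring, and their scores do not track peak amplitude, a real change is likely.

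I would then have us rerun the three outliers, two or three other flagged pools and two spring controls, concentrating the summer material to bring its peaks into the validated range. Running a spring sample diluted to the summer amplitudes would test the size effect directly. We would need to confirm how much hydrolysate remains. If the values move, the other flagged pools should be repeated too. If there is too little, combining hydrolysates from the same station or date is the fallback, at the cost of replication.

Even with sound measurements, probabilities of 0.5 to 0.6 describe uncertain assignment and are not diet proportions. They could reflect a mixture, a missing source, or overlap between diatoms and prasinophytes, which cross-validating the cultures will reveal. If they overlap, check that isoleucine was in your classifier to begin with. Outliers that persist suggest a missing source or an offset between laboratories. Add references for groups your pigments indicate, such as haptophytes or cyanobacteria, and use a mixing model for proportions only if the sources separate well.

Finally, smaller larvae eat smaller prey, so compare similar lengths across seasons if you can. Please send us the pool IDs, larval lengths and reference table, and we can choose the most informative reruns.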